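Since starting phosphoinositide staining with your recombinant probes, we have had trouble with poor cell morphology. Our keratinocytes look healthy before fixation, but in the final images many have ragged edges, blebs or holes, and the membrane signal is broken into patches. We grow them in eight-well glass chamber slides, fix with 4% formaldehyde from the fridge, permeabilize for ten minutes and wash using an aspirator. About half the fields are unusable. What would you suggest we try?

I'd suspect membrane damage from weak fixation followed by detergent, made worse by aspiration.

1. Fix for 20 minutes in fresh, methanol-free 4% formaldehyde plus 0.2% glutaraldehyde, warmed to 37°C. Quench with 50 mM ammonium chloride.
2. Avoid Triton, which extracts lipids. Block, permeabilize and stain together in PIPES buffer with 0.5% saponin, 5% BSA and 500 nM probe for 45 to 60 minutes on ice. Wash cold and postfix in 2% formaldehyde, ten minutes on ice and ten at room temperature. With recombinant probes, this should show Golgi and endosomes as well as the surface, without a separate digitonin protocol.
3. Pipette washes by hand from a corner, leaving the cells covered, as these wells dry quickly.

Check one well by phase contrast after each step to see when damage starts. If it appears only after chamber removal, switch to coverslip-bottomed chambers and image in buffer.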